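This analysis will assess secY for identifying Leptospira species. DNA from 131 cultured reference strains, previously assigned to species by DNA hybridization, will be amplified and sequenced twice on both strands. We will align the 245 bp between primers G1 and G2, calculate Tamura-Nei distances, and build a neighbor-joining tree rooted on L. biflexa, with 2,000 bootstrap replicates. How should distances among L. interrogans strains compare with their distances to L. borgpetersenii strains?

Let's ask what our distance responds to. It counts base differences across 245 positions, corrected for repeated substitutions, so each difference contributes about 0.004. SecY is essential and its protein is constrained, but synonymous sites can still diverge. If the fragment carried no species information, we would see within-species and between-species distances overlapping broadly. Because the species labels came independently from hybridization, separation would be meaningful.

Could the fragment be too short or conserved to show it? These two species are well separated across their genomes, so we expect a few dozen differences between them, against a handful within L. interrogans. Sampling noise on 35 differences is roughly five or six, far too small to close that gap. Sequencing both strands twice leaves little read error, and taking the region between the primers keeps primer-imposed bases out of the comparison. The short length may weaken deep branches, and distant L. biflexa may root the tree imprecisely, but neither changes our pairwise distances.

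Could a strain carry the other species' signal? A mislabeled culture or a horizontally transferred secY allele would do that. Among 131 strains, a few such exceptions are plausible, but they would have to be common to erase the pattern. We would see them as individual strains sitting in an unexpected cluster, and could check them with a fresh stock and an unlinked locus.

We should therefore expect distances among L. interrogans strains to be much smaller than their distances to L. borgpetersenii. As rough estimates, most will be 0 to 0.03 substitutions per site within the species and 0.1 to 0.2 between the two, a gap of about fivefold to tenfold or more. The species should form separate, well-supported clusters. Many L. interrogans strains will share identical sequences, so the fragment should identify the species well without reliably distinguishing serovars.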